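An algal biologist would naturally assume that diatoms, being photosynthetic, gain nothing from bacterial broth. Yet *Phaeodactylum* grown on agar containing a little broth yields more colonies when bacteria later deliver DNA to it, even with equal cell numbers and identical mating plates. Organic nutrients possibly alter its physiology.

We remind users of this because the medium used to grow any cell can go on influencing it during the next procedure.

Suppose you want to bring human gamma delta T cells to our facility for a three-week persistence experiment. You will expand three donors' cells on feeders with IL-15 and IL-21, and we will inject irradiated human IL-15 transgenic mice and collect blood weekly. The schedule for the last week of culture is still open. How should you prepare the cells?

Your expansion medium corresponds to the diatoms' growth agar, and the mouse to their mating plate. Here, though, the inheritance may be unwelcome. NK cells expanded this way can cause donor-dependent, sometimes severe weight loss within two days of transfer, probably through persisting activation. Your cells also secrete inflammatory cytokines, so we suspect a similar risk, which could cost you animals and a usable donor.

For NK cells, two to four final days without cytokines can prevent the weight loss and IFN-γ release while apparently preserving engraftment. Your cells may tolerate withdrawal differently, so split one expansion. Keep half in cytokines, and wash the rest into RPMI with 10% serum alone, at a million per mL for 48 hours. Check viability and CD69, then inject small groups together. Compare daily weights under approved humane endpoints, plasma human IFN-γ and three-week persistence. Adopt the rest if it improves tolerance and the cells still engraft.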